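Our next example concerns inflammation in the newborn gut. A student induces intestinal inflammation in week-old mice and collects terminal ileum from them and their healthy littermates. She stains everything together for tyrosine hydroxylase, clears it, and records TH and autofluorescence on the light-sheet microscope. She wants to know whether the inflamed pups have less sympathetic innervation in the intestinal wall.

She could get that answer from dissection alone. The outer muscle can slip off with the myenteric plexus, leaving a tube that looks perfectly sound. Simply outlining the wall would count that missing tissue as missing innervation.

So she starts, blinded, with 3D surfaces made from both channels. She spins each one, hunts for places where muscle ends, and checks suspicious spots in slices. Only wall with complete myenteric and submucosal plexuses gets measured, even if that costs her a whole sample. Pale wall with all its layers stays in.

Then, keeping TH on screen, she traces the bright bundles arriving from the mesentery and clips them off, since they would push her average up. She drops mucosa and lumen and divides the remaining summed TH by the remaining volume.

How much does this matter? That hasn't been quantified, so she compares results before and after trimming and checks how much each group lost. And because TH can fall substantially within a day without axons necessarily disappearing, she measures fiber length there before claiming fewer nerves.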